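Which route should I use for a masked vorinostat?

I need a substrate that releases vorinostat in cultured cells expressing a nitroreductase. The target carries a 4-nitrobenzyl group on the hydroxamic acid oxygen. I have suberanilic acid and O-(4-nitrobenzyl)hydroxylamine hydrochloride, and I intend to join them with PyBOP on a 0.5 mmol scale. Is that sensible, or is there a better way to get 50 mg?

Your masking group is 4-nitrobenzyl, and its hydroxylamine is a serviceable coupling partner, so go ahead as planned.

The order of assembly needs changing when the mask is 1-methyl-2-nitroimidazol-5-ylmethyl. That hydroxylamine is unstable, so one prepares the hydroxamic acid with its other nucleophilic nitrogens protected and alkylates it with the chloromethyl nitroimidazole, using sodium hydride in cold DMF. For your compound, this would introduce an alkylating agent and a hazardous base and solvent combination without solving any problem.

Dissolve the suberanilic acid in dry THF and add PyBOP and triethylamine, followed by the hydroxylamine salt. Reasonable starting amounts are 1.1 equivalents each of PyBOP and salt, with 3 equivalents of base to allow for the hydrochloride. Stir at room temperature until LC-MS shows that the acid is consumed, then work up and purify. Such couplings generally give about 60–90%, ample for your target, and the reagent itself fixes the attachment through oxygen.

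Before dosing cells, look for free vorinostat by HPLC, since any contamination would produce activity that does not depend on the enzyme.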